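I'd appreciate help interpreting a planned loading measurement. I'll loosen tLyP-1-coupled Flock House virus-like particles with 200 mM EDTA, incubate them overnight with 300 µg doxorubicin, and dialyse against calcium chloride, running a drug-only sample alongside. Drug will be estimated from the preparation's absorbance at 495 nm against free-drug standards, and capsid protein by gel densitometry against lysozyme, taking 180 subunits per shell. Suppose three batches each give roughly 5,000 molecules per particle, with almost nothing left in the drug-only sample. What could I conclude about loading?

Doxorubicin absorbs strongly at 495 nm, with an extinction coefficient of roughly 10,000 per molar per centimetre. Protein and RNA have essentially no absorbance there, but capsids do scatter light, so it is worth estimating how much that could add.

A 1 mg/ml suspension is roughly 0.1 µM particles. At 5,000 molecules each, it contains about 0.5 mM drug, equivalent to an absorbance near 5 before dilution. Dispersed shells about 30 nm across would contribute only a few hundredths at that concentration, or around 1% of the signal at most. That cannot meaningfully inflate your figure. The nearly empty drug-only sample also shows that dialysis clears free doxorubicin, so what remains is there because of the particles.

You could conclude that the particles reproducibly retain a substantial load of roughly 5,000 doxorubicin molecules each, or about 28 per subunit. Report it as an approximate average across the three batches, since densitometry against lysozyme and calibration against free drug don't justify finer precision.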